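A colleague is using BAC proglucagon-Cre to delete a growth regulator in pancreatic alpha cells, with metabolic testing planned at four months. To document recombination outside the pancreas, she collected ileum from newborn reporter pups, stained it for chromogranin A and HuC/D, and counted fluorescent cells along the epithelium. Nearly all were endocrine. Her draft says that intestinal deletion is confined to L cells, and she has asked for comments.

The survey cannot support that sentence. This driver also recombines in hormone-negative mesenchymal cells within villi. They appear after birth, lie beneath the layer she counted and would not be identified by either stain. Adding CD45 would not identify them either. They can apparently drive a knockout phenotype, although this is known only for a tumour suppressor. I recommend repeating the survey as follows.

1. Collect Cre-positive reporter mice at four months, and include the proximal duodenum among the regions sampled.

2. Stain for GLP-1, vimentin and α-smooth muscle actin. Some of the mesenchymal cells show one of the latter markers and some the other, so both are needed. S100A4 is not a useful substitute.

3. Give the lamina propria the same attention as the epithelium, with a separate tally. Together with the new panel, this is the most important change. Search the cores for spindle-shaped cells and lacteal-like strands, covering many villi because the label occurs in patches.

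4. Assign each cell by location, shape and hormone content, resolving overlaps with confocal stacks. Vimentin alone is insufficient because a minority of L cells express it.

5. For every mouse and region, count cells positive for both reporter and GLP-1. Divide by all GLP-1 cells for coverage and by all reporter-positive cells, including stromal ones, for specificity. Add the fraction of villi with labelled cores. There is no dependable figure for the stromal share, so she needs her own.

6. If cores are labelled, assay target expression and floxed-allele recombination in separated epithelial and stromal fractions. Whole-gut PCR cannot show which compartment recombined.

7. Trace the knockouts as well, because deletion may enlarge the stromal population.

8. If both compartments express the gene, use an epithelium-restricted driver before assigning any intestinal phenotype to L cells.

Until then, the draft should say only that labelled cells in newborn ileal epithelium were mostly endocrine.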